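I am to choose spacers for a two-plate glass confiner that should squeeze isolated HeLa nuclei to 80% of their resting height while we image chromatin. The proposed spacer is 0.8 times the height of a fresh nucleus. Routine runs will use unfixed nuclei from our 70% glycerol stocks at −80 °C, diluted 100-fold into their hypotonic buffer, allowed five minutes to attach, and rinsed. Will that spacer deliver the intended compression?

The resting height I need is that of a thawed nucleus. With this handling it is only about two thirds of the fresh value, so a plate stopping at 0.8 of fresh height would miss a typical nucleus altogether.

My provisional spacer is 0.8 × 0.67, or about 0.54 times fresh height. That factor has no track record in device design, so I want real heights before buying anything.

I'll divide one preparation into fresh, glycerol-exposed and glycerol-frozen samples, all ending in the same buffer. For each I'll take roughly 20 brightfield widths, plus heights by atomic force microscopy, at five minutes and again one to two hours later. I don't know whether the nuclei recover over that time. If they do, we can wait before confining. Otherwise, fresh and stored nuclei need separate spacers, and our comparisons must stay within one storage history.

For runs starting five minutes after dilution, I'm rejecting the proposed spacer and ordering 0.8 times the measured thawed height.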